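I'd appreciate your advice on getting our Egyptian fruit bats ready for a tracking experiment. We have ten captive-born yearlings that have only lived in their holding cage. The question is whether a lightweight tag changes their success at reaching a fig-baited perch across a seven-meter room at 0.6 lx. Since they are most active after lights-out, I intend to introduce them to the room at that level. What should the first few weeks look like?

Spend the first stretch with the room lit to around 28 lx. Your yearlings could stall if introduced at 0.6 lx, since learning an unfamiliar destination seems to need more light than revisiting it. Evidence for this is modest, so track individual progress.

Secure the perch in its final spot, let them find the figs, and vary the starting points until each bat achieves 80% success on back-to-back days. Then dim to 0.6 lx with everything else unchanged. Begin the tag comparison once practice has restored that same two-day performance.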